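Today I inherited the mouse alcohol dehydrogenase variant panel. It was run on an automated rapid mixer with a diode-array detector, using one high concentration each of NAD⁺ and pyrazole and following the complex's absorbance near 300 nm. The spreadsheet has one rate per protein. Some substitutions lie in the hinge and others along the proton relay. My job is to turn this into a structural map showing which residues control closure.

Before coloring any residues, I need to think about what absorbs. It is the final adduct, so these rates include everything up to pyrazole's deprotonation and bond formation. High concentrations speed binding but do nothing for that first-order finish. Relay variants could close normally and still top my list of defects.

What would expose this? Closure upstream of trapping has to keep its rate constants when I swap traps. That swap deserves most of my protein.

First, I will set pyrazole beside trifluoroethanol, which gives up a proton without making an adduct, and caprate, an anion from the outset.

Second, I need a fluorescence detector, so that I can follow tryptophan quenching at 320–340 nm with 295 nm excitation.

Third, single concentrations must become grids. I will push enzyme against cofactor plus trap, starting around 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. Wild type gets the same grids.

Fourth, with A for NAD⁺ and L for trap, I will fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). An undetermined K_ia term can go, and a hyperbola suffices if L has no effect.

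Fifth, I will normalize k_lim and k_lim/K_A to wild type, trap by trap. Variants that collapse with only one get marked as trap-chemistry defects. Where traps agree, the old assay stands.

Sixth, suspects get a proton-release run with 10 µM phenol red, read at 559 nm in barely buffered sodium sulfate under nitrogen. If the slow rate tracks the dye and climbs with pH, ternary-complex deprotonation is the likely bottleneck.

Finally, k_lim itself does not go on the map. I will extract closing and reopening by numerically integrating the full mechanism against all of the fastest trap's curves, with one fluorescence factor per enzyme species. The implied dissociation constants should match steady-state ones, and any model demanding very different closure for different traps is out.

The legend must say that these estimates depend on the model, including traps binding after closure. My best trap might still drag on the rate, and the evidence for this approach is too thin for me to skip the checks.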